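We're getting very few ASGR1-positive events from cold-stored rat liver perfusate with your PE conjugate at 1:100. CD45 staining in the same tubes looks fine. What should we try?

First, stain some freshly isolated rat hepatocytes, or gently dissociated liver, both directly and after spiking into perfusate and going through your usual preparation. My best bet is that hepatocytes are being lost, since they are much larger and more fragile than leukocytes.

If only the directly stained cells show up, fix the handling. Keep samples cold, process promptly, spin at 50 to 100 g for five minutes, and use wide-bore tips and a 100 µm strainer. Skip vortexing and red cell lysis, and resuspend just before acquisition. Also lower the scatter gains and plot PE against CD45 ungated, because leukocyte settings can put hepatocytes off scale and a live gate can remove most shed ones.

If neither stains, confirm that the datasheet lists rat reactivity, then titrate from 1:25 to 1:200 for 30 minutes at 4°C against a control lacking only ASGR1. Try a fixed, permeabilised aliquot too, as much of the receptor is intracellular and digestion can strip it from the surface. Intracellular albumin or arginase-1 is a good fallback.

If both stain well, your sample probably contains few intact hepatocytes. The first washout can hold very few after long storage, such as three days, with most emerging later. Collect the mixed recirculated perfusate at the end of the run and examine a cytospin. Few hepatocytes with low ALT is expected after short storage, whereas debris with high ALT suggests they have lysed, and more antibody won't help.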